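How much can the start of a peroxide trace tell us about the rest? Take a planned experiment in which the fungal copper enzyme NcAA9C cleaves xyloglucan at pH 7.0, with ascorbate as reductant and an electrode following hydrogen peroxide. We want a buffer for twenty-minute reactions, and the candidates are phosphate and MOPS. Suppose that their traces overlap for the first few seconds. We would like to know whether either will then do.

Start with the steps that produce the trace. Ascorbate reduces the enzyme's Cu(II) to Cu(I), and the reduced enzyme performs several peroxide-driven cleavages before needing reduction again.

In a simple model, let each cleavage take time τ and each reduction support n cleavages. Reduction takes an average time of 1/(k[A]), where k is its rate constant and [A] is the ascorbate concentration. With active enzyme concentration E, the rate is

v = E / (τ + 1/(nk[A])).

When nk[A] is large, v is close to E/τ, and even a large fall in k barely shows. Phosphate lowers k about tenfold for NcAA9C relative to MOPS, possibly by interacting with the Cu(II) site, yet the initial rate on abundant substrate is unchanged.

Now let active enzyme decay with rate constant d. While reagents remain plentiful, the peroxide consumed is

P(t) = (v₀/d)(1 − exp(−dt)).

At short times this becomes v₀t, which contains no information about d. NcAA9C inactivates sooner in phosphate, so traces that begin together separate later.

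Since the initial slope hides both k and d, a buffer comparison needs three readouts at matched pH:

1. Measure reduction by anaerobic stopped-flow fluorescence in each 50 mM buffer with 10–200 µM ascorbate. The slope of the observed rate constant against ascorbate concentration gives k.
2. Measure v₀ by electrode in each buffer with 0.1 M KCl, using 50 nM enzyme, 4 g/L xyloglucan, 100 µM H2O2 and 100 µM ascorbate.
3. Continue recording the full curve to assess lifetime. At an early plateau, add fresh enzyme. Renewed consumption shows that enzyme was lost while reagents remained.

For this enzyme and substrate, MOPS equals phosphate in initial rate and beats it in reduction and lifetime. Run the twenty-minute reactions in 50 mM MOPS at pH 7.0.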